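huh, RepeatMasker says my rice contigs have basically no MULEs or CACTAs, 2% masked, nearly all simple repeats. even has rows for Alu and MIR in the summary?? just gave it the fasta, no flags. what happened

RepeatMasker defaults to human when you give it no species or library. That explains the Alu and MIR rows, which belong to its standard human summary, and why it found little besides simple repeats. This result says nothing bad about your contigs.

1. Get a rice library. I'd use the curated one in the database folder of the EDTA GitHub repository, which covers MULEs, CACTAs and MITEs well. You can instead use -species "Oryza sativa", but only if your installed Dfam partitions or RepBase include rice repeats, and a minimal install may not.

2. Rerun on the original, unmasked FASTA with `RepeatMasker -lib rice_lib.fa -pa 8 -xsmall -gff -dir rice_rm contigs.fa`, substituting your filenames. The -xsmall flag gives lowercase masking suitable for gene prediction. With RMBlast, each -pa job uses four cores, so scale it to your machine.

3. Check the total. A whole cultivated rice genome should come out at roughly 40 to 50% masked, with Gypsy elements the largest share and several percent each of MULEs and CACTAs. A gene-rich subset of contigs will be lower.

Look for your superfamilies in the .out file, or summarise it with buildSummary.pl, because the .tbl summary doesn't list every group. Depending on the library, CACTAs may be called CMC-EnSpm or DTC, and MULEs may be MULE-MuDR or DTM.

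If this is a distant wild rice and masking still looks low, run EDTA on the assembly with the rice library as --curatedlib to pick up the missing families.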